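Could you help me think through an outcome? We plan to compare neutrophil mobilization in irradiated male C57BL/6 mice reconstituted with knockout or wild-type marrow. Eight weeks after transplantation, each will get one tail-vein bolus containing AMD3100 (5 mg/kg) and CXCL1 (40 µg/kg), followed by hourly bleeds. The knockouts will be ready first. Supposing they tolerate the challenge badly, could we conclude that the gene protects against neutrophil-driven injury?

Look first at your syringe, which delivers two potent agents to the same system at the same instant. A dose is usually judged tolerable by giving it alone, and that says little about what happens when another acute effect arrives on top of it. The procedure itself may then produce what looks like a phenotype.

Here, simultaneous AMD3100 and intravenous CXCL1 at your doses can rapidly kill mice, wild types included. With the knockouts going first, you could lose the cohort and blame the gene. You couldn't even blame neutrophils, because the cause is unknown.

The evidence is thin and labs' results are mixed, so check tolerance in your own animals, using the staggered schedule. Give AMD3100, wait 20 minutes, and then inject CXCL1 intravenously. Try this in a few mice of each genotype side by side, watching continuously after the second injection, with humane endpoints agreed. Stop if they show distress. Before interpreting any knockout difference, confirm that the wild types stay well and reach roughly 10 to 14 times their baseline neutrophil count.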